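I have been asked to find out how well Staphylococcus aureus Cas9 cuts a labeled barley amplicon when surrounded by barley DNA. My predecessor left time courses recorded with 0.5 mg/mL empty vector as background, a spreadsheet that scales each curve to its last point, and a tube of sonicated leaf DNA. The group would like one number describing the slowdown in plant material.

I cannot simply carry that vector dose over. With S. pyogenes Cas9, sheared genomic DNA can inhibit far more than the same mass of plasmid. Wild-type plateaus low with little extra slowing, and PAM-relaxed variants may show no cutting. That need not transfer to my nuclease, so I will check directly.

First I will estimate active enzyme from the endpoint of a one-to-one reaction with target. Then vector and barley DNA each get their own series of 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, mixed with amplicon before the enzyme goes in. I will quench samples from ten seconds to two hours. A flat trace gets recorded as a detection limit and repeated with less competitor.

The spreadsheet scaling has to go, since it would make a stalled reaction look complete. I will fit cleaved over total target to A(1 − exp(−kt)), leaving A free and adding a second phase if resolved. The group needs both A and k. A second guide and a gel shift with catalytically dead enzyme will test generality and sequestration.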